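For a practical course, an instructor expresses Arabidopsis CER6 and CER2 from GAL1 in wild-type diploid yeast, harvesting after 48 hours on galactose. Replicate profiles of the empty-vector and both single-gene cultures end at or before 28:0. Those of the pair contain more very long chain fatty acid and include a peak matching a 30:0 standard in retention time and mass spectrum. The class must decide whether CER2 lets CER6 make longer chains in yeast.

A product is detected only when culture conditions let enough of it accumulate. An expression regime can therefore hide extension, and larger amounts without longer chains would call for retesting under GPD on glucose for 72 hours.

Here, however, the pair already makes 30:0. Since each cycle adds two carbons and no control passes 28:0, at least one additional cycle has occurred, and it requires both proteins. The ordinary comparison with controls answers the question. The class should keep the galactose data and report that CER2 enables extension in this host.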